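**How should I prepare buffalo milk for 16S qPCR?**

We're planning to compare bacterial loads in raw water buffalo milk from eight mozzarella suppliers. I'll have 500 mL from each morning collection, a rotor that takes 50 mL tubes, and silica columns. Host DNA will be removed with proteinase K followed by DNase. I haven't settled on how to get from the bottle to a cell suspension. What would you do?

**Best answer**

You need to concentrate a few cells from a liquid full of other material that can sediment. In such jobs, the order of operations can matter as much as the ingredients. Solids dispersed beforehand can be poured away, whereas solids already pressed around the cells may persist through a brief treatment.

For you, those solids are casein, which is plentiful in buffalo milk. In raw cow's milk it forms a clotted pellet, and the remnants probably interfere with proteinase K. Treating that pellet with EDTA leaves Ct about 1.6–2 cycles higher than adding EDTA to the starting milk. If buffalo milk behaves likewise, your suppliers' loads would read too low. That's a suspicion, as even the bovine evidence is limited.

My starting method would put EDTA in before the first spin. Combine 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE. Centrifuge at 4 °C for 20 minutes at 13,000 × g, remove the fat, and resuspend in the last millilitre. Use one bottle to run triplicates both ways, inspecting the pellets because richer milk may need a different dose. If early EDTA gives smooth suspensions and earlier amplification, adopt it for all eight suppliers.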